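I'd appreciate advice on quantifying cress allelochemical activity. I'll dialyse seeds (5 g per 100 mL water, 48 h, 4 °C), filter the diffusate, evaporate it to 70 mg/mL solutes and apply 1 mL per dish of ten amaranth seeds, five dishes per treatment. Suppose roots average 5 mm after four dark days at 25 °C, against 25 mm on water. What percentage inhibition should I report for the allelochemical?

The arithmetic gives (25 − 5)/25, or 80%, but assigning that to an allelochemical assumes the rest of the solution behaves like water. At 70 mg/mL, it will not. Seed diffusate contains sugars, amino acids and salts. Assuming an average of 150–350 g per mole of dissolved particles, you have roughly 200–470 mOsm, or about −0.5 to −1.2 MPa. That is enough to delay germination and substantially shorten roots by restricting water uptake, so it could explain much or even all of your effect.

Measure the concentrate's osmolality, then run a dilution series alongside mannitol or PEG controls matched for water potential, treating each dish as one replicate. Inhibition beyond the osmotic effect is 100 × (1 − root length in diffusate/root length in the matched control). Activity that persists at osmotically negligible dilutions would be good evidence of a chemical inhibitor.

For now, report that crude diffusate at 70 mg/mL reduced root length by 80% relative to water. You cannot yet assign any percentage to an allelochemical.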